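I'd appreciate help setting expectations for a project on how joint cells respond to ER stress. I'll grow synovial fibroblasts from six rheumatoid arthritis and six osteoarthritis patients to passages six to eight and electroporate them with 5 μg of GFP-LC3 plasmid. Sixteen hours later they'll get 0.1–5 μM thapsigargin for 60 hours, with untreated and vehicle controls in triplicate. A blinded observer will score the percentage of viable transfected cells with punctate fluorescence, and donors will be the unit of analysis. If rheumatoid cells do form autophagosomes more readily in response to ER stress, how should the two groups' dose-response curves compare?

Thapsigargin causes ER stress by depleting ER calcium, so some puncta could reflect calcium signalling itself. It also induces a strong, sustained unfolded protein response, however, and the premise is that rheumatoid cells respond more readily to that stress. Erasing the difference would require an opposing calcium effect of similar size favouring osteoarthritis cells, which there is no particular reason to expect. Tunicamycin would help generalise the finding.

Thapsigargin can also impede autophagosome fusion with lysosomes. With clearance slowed in both groups, faster formation should still yield more puncta, although these would not demonstrate greater completed degradation.

Finally, 60 hours at these concentrations could approach a ceiling, since the calcium pump is inhibited at low doses. That may flatten the curves, but would hide the difference only if nearly all surviving cells in both groups scored positive throughout, which is less likely than a partial response.

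The rheumatoid curve should therefore lie above the osteoarthritis curve, with a larger rise over vehicle in the percentage of punctate cells. Separation should be clearest at low to intermediate doses and may narrow at the top, where saturation and cell death intrude. A higher curve is the expectation even if no clean leftward shift can be resolved.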